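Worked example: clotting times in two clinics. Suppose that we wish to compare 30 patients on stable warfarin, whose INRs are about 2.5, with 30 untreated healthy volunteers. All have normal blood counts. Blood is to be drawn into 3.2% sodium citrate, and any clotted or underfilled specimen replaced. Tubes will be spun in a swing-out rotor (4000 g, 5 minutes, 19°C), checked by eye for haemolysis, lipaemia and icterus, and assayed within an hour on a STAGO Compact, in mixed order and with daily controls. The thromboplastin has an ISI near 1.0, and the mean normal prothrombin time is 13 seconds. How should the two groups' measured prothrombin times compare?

The INR is the ratio of the patient's prothrombin time to the mean normal time, raised to the power of the ISI. With an ISI near 1.0, an INR of 2.5 corresponds to 2.5 × 13, or about 32.5 seconds.

We might ask whether a spin of only five minutes leaves too many platelets, or whether 4000 g damages cells. The higher force largely makes up for the shorter time, and thromboplastin supplies phospholipid in such excess that residual platelets have little effect on this test. Blood cells tolerate this force well, and visible haemolysis would be caught on inspection. Both groups also receive the same spin. Any shift would probably be a fraction of a second, whereas warfarin's reduction of functional factors II, VII and X adds nearly 20 seconds.

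The volunteers should therefore cluster around 13 seconds and the patients, with more scatter, around 32 to 33 seconds, about two and a half times as long.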